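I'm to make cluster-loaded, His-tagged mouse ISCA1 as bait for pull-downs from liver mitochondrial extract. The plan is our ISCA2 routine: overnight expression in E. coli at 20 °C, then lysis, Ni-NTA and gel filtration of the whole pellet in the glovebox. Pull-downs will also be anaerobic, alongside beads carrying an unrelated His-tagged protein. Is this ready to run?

Nonspecific binding is the obvious worry, but the control beads should reveal that. What bothers me is that the purification atmosphere is inherited from another protein. A precaution that suits one family member can cost me another, and with all my material in one condition I'd have no fallback.

Although ISCA2 purifies well anaerobically, ISCA1 can precipitate, yet stay soluble in air with a nearly full, transferable [2Fe–2S] cluster. I could end up with no bait. The cause is unknown and other labs' results are mixed, so I need to test our construct.

The pull-downs can stay anaerobic without dictating where I purify. I'll halve the pellet and use identical buffers, taking one half through in cold air and the other in the box. UV-visible spectra come first, because air can change a cluster's type or binding site while leaving the protein loaded. If they differ, I'll default to the box. If they match, I'll take whichever route gives more soluble, loaded bait. If only air works, I'll check the cluster type by whole-cell Mössbauer of induced and uninduced ⁵⁷Fe-labelled cultures before loading any beads.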